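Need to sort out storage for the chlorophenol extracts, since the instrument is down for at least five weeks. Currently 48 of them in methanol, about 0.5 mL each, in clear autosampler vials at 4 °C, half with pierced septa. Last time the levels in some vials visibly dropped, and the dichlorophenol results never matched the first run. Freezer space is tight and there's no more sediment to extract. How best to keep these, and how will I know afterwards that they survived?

Reseal them today and store them upright in the dark at −20 °C. All 48 fit in one small box. Falling levels point to evaporation through pierced septa, which concentrates extracts and can also lose dichlorophenols.

1. Replace pierced caps with new PTFE-lined ones, ideally solid screw caps. Avoid transferring or drying the extracts.
2. Weigh each labelled vial at room temperature to 0.1 mg.
3. Store three vials of known standard alongside, including the dichlorophenols.
4. Afterwards, warm unopened and reweigh. Losing under 8 mg (2%) is fine. Otherwise, restore the weight with methanol and flag the result.
5. Compare the stored standards with fresh ones, accepting 10% agreement.

If space runs out, sealed and dark at 4 °C is reasonable. Flag previously pierced vials, since weighing can't reveal earlier losses.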